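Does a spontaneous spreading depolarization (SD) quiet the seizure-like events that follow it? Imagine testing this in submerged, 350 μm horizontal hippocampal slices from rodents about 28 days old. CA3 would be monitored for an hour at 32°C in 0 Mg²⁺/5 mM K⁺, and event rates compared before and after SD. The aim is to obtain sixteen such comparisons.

Each comparison requires an SD, and a slice usually supplies at most one. If a fraction p of slices develop it, sixteen comparisons take about 16/p slices, before exclusions.

Animal and chamber largely set p. For C57BL/6 mice perfused on both sides, it is near 0.8, giving twenty slices. Top-only perfusion lowers it to about 0.2, giving eighty. For male Sprague–Dawley rats, even perfused on both sides, it approaches zero despite frequent seizure-like activity, so cutting more is impractical. Choose mice with dual flow, and prepare twenty slices plus reserves.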